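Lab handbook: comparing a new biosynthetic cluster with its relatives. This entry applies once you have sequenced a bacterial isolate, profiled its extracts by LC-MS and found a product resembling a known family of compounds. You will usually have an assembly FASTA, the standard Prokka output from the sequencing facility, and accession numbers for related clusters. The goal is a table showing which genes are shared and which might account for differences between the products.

1. **Give antiSMASH the unannotated assembly.** Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir results assembly.fasta`. Prokka predicts RNAs first and by default deletes coding sequences that overlap them, so one dubious tRNA on either strand can cost you a whole enzyme. antiSMASH would inherit that hole even with gene finding enabled, because it only calls genes on records that have none.

2. **Treat the relatives' DNA identically where it is available.** Include the characterised clusters that KnownClusterBlast finds. Published annotations can have the same hole, although their curated names and functions are worth keeping.

3. **Match genes by protein similarity and order.** Only then attach Prokka locus tags by coordinates and strand, flagging genes called by just one method. A table built from the tags would leave out anything Prokka deleted.

4. **Challenge every blank.** Search the DNA with tblastn, which does not depend on annotation, and view the interval between the expected neighbours. If a gene-sized space holds only a tRNA, look for an excluded coding sequence in the Prokka log, or rerun with `--cdsrnaolap` to see whether it returns.

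5. **Weigh any conflict, because both calls are predictions.** A full-length frame with close homologues at the same position favours the gene. Doubt the tRNA if it is antisense within that frame, has mismatched stems and has more canonical counterparts elsewhere in the genome.

6. **Use five scores so that uncertainty stays visible.** These are present, present with an annotation conflict, disrupted, absent and unresolved. The last applies when the sequence ends before the expected position.

Evidence on how often this loss occurs is thin, so rely on step 4 for your own genomes. Recovering a frame neither proves enzyme activity nor disproves the tRNA. You may use an existing annotation if it is curated or confirmed to omit nothing in the compared regions.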